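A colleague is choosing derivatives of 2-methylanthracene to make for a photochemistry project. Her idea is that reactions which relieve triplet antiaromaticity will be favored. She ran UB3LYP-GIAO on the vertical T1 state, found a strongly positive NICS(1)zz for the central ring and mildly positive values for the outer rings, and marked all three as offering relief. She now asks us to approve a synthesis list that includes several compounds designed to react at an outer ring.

Recalculate the outer rings with CASSCF-GIAO before approving those compounds. Their rationale assumes that there is antiaromaticity to relieve, and mildly positive UB3LYP values do not establish it. For small acene triplets, that functional adds something like 10 to 30 ppm relative to full π-space CASSCF, however good ⟨S²⟩ looks.

She should keep the ground-state geometry, activate the fourteen π electrons and orbitals of the core, and optimize the T1 wavefunction with 6-311G(d), checking its symmetry and dominant configurations. If −σzz at 1 Å above an outer ring lies within a few ppm of zero, that ring is nonaromatic.

A cheaper route is to repeat her original job with UHF, which usually misses on the aromatic side. Two clearly positive values would support her label. Modest values on either side of zero should both be reported, with the ring considered probably nonaromatic.

The central ring's strong antiaromaticity should survive, so planning around it can continue. If the outer rings prove nonaromatic, they may still react, but those compounds will need a different justification.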